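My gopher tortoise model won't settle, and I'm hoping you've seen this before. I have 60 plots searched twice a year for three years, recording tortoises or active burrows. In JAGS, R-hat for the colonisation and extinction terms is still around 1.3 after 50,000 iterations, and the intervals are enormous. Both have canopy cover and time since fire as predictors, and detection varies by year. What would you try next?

My bet is that you have too little turnover to estimate those terms. Tortoises are long-lived and their burrows persist, so few plots will change state across two annual transitions. Count the apparent gains and losses, remembering that some may be missed detections or abandoned burrows scored as active.

If there are only a handful, more iterations won't help. Fit intercept-only colonisation and extinction with constant detection, and move canopy and fire onto initial occupancy.

If changes are plentiful, suspect vague priors or correlated predictors. Standardise both covariates, try them singly, and use dlogis(0, 1) for intercepts and dnorm(0, 0.5) for slopes (JAGS takes precision). Those priors suit the simpler model too.

Should R-hat stay above 1.1, fit a single-season model to stacked plot-years with a plot random effect, which still addresses habitat associations.

If it converges with implausibly high turnover, model sightings and burrows separately, allowing false positives for burrows unless a tortoise was seen inside. Sixty plots may be too few for that, so check sensitivity to priors.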